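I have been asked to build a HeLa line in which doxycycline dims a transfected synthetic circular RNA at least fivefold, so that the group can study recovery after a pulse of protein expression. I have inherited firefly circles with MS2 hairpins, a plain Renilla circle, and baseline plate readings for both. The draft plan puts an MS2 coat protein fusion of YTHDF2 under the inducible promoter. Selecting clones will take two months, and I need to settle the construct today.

Fivefold means leaving 20% at most. YTHDF2 may leave more than half, though that estimate applies to plasmid-derived circles. Tethered CNOT7 or DCP1A can leave under 10% from synthetic circles despite the missing tail and cap, so I will build those. Substrate logic would mislead me, since inactive CNOT7 still represses and the decapping enzyme DCP2 may not.

The evidence is narrow. Before selecting clones, I will cotransfect each as mRNA with both circles and divide the 48-hour firefly/Renilla ratio by a neutral fusion's, aiming for 0.1. Onset after induction needs its own test.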